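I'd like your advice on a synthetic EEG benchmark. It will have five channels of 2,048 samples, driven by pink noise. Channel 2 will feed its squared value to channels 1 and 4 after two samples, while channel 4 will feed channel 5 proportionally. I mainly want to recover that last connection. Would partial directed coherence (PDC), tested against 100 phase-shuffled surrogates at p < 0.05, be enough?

Don't rely on it alone. In a network of this kind, two squared links make PDC report many false ones, among which your real connection would be indistinguishable. Compare it with partial mutual information on mixed embedding (PMIME), which stays near the true structure. Use nearest-neighbour estimates with lags up to 5 samples, and keep every nonzero score.

Why PDC fails is unsettled. Its linear model may recruit other channels as stand-ins for the squared input. Alternatively, the skew and unequal variances from squaring may upset the significance test. Neither account is confirmed, and you would proceed identically under both.

Other groups' results are mixed, so generate about 100 runs of your benchmark and of an all-linear twin, scoring false and missed links. Keep PDC for linear links if false ones are scarce in both. Otherwise try standardising and using iterative amplitude-adjusted surrogates, which tests a remedy without identifying the cause. Adopt that version if false links become scarce and your proportional link survives. If it fails, use PMIME provided it passes, or else call the network unresolved.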